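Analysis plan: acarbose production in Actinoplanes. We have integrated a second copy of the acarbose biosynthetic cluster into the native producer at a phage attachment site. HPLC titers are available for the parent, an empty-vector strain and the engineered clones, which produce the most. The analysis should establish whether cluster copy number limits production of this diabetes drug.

The existing strains cannot settle this, because the engineered clones gained both a copy and a new chromosomal setting for the cluster. Our primary comparison will therefore use a strain whose only copy sits at the attachment site.

We will delete the native cluster, including its regulatory and resistance genes where feasible, confirm that production stops, and integrate the same parent-derived construct. After verifying copy number and location, we will ferment several independent clones of each type alongside the parent.

Let E, R and D be the empty-vector, relocated single-copy and two-copy titers. We will estimate the relocation effect as R − E and the contribution of also having the native copy as D − R. Dosage is supported if R matches E and D exceeds both. If R matches D, relocation suffices, although precursors could be capping both. An intermediate R suggests that both contribute.

The evidence from Streptomyces is limited and mixed: relocation can match duplication or give no gain. Until we have checked our Actinoplanes strain, we will report both explanations as open.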